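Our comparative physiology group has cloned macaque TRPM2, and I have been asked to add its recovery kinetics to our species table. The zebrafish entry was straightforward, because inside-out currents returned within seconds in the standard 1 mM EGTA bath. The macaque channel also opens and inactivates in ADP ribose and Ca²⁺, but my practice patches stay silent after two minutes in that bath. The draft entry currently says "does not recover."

That entry may only describe my bath. EGTA leaves about 1 nM Ca²⁺, and inactivated human TRPM2 appears to bind Ca²⁺ tightly enough to stay trapped at that level. It recovers partly at low picomolar concentrations. Whether the macaque channel does likewise is something I must test.

On one patch, I will follow the EGTA wash with an equally long wash in 10 mM CDTA, omitting Mg²⁺, which competes for the chelator, and ADP ribose, which stabilizes inactivation. A brief agonist pulse will follow each wash. Current returning only after CDTA would support trapping.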